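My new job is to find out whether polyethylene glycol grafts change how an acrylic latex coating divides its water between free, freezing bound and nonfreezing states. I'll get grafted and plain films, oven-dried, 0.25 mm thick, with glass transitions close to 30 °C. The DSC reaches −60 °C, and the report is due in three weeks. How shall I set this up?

I'm being asked for an eventual capacity, but I choose when to stop the clock. If I stop it while things are still moving, whatever comes late gets written down as missing. Phage screens have this trouble. Some of these viruses burst their bacterial hosts only after the customary observation window, and so get listed as inactive.

My latecomer would be water making its way into dry polymer. If I just added a drop to the pan and cycled it, I should expect no freezing bound peak and a total about 15–50% low, probably from insufficient penetration. I'd call all the bound water nonfreezing, and I couldn't assume that both films were equally shortchanged.

So the films get a week in excess deionized water before they see a pan. I'll take dry masses first and weigh companions daily. Grafted films can still be gaining after ten days, so without a plateau I'll report both at a fixed seven-day soak. Then I'll seal them, heat, cool and heat between −60 and 60 °C at 5 °C/min, and integrate the next cooling scan. No signal around −40 to −50 °C means more soaking before I write zero.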